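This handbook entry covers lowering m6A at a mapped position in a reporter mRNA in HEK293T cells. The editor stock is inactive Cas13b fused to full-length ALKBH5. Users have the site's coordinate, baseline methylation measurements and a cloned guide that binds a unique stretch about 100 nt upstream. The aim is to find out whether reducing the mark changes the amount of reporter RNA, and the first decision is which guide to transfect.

1. Confirm the construct, because reach depends on it. Spacers need to cover the adenosine when dLwaCas13a is joined by a short linker to the isolated ALKBH5 catalytic domain. This stock is full-length ALKBH5 on dCas13b, which reportedly acts over distances up to a few kilobases.

2. Use the existing upstream guide as usual. Its 100-nt offset is well within that range, so no redesign is needed.

3. Measure methylation at the site against non-targeting and inactive-enzyme controls before interpreting RNA levels, because individual guides vary in efficiency.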